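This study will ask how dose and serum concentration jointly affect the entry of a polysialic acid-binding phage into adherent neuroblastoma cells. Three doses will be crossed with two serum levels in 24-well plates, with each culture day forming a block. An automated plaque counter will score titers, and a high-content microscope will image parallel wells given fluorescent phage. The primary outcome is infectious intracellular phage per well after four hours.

Surface phage will be removed by receptor competition before either measurement. A plaque counter cannot tell where a particle came from, so a treatment that increases binding could appear to increase entry. We will avoid acid, which can alter cells while stripping incompletely, and proteases, which only partly inactivate the phage.

All wells will receive two washes in medium, then three five-minute incubations in fresh medium with 1 mg/mL polysialic acid at 37 °C in 5% CO₂. Five PBS washes will carry off the displaced phage. Imaging wells will then be fixed in 4% paraformaldehyde.

Cells for titration will be briefly trypsinized, spun at 400 × g for four minutes and washed twice in PBS. Pellets will be taken up in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, and held for one hour at room temperature between two ten-second vortexes. Every condition in every block will have a companion sample processed identically except for lysis.

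The response will be the lysed titer minus the companion's titer, modeled on dose, serum, their interaction and block. If a companion titer exceeds a small fraction of the lysed value, the block will be repeated with more competitor or additional rounds.

Because support for this procedure is limited to a single phage and cell line, we will validate it first at the highest dose. Images must show loss of surface fluorescence with vesicles retained. Cultures loaded at 4 °C, which bind phage without taking it in, must fall to background. The phage must also tolerate an hour in the lysis solution.

Results will be described as infectious phage present at harvest, since intracellular inactivation makes this lower than cumulative entry. We will also report the extra fifteen minutes at 37 °C, during which entry may continue.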